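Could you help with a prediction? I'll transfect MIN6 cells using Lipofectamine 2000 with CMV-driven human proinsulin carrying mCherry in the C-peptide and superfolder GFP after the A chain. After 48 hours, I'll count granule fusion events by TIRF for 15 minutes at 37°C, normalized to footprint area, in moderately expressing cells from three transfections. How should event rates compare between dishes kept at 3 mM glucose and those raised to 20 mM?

Raising glucose increases ATP in MIN6 cells, closes ATP-sensitive potassium channels, depolarizes the membrane and admits the calcium that triggers fusion. If the experiment gave a misleading comparison despite healthy cells and convincing puncta, the cause would have to lie in the labelled granules or in how their fusion was recognized.

One candidate is that two bulky tags disturb insulin packing. Altered crystallization and some ER retention are plausible, and normal-looking puncta would not exclude them. However, moderately expressing MIN6 cells still make abundant native insulin, and calcium-triggered fusion depends on granule membrane machinery rather than a perfect crystalline core. To erase the glucose response, most visible events would have to come from constitutive carriers or the granules would have to lose their regulation, which is unlikely at moderate expression. Altered packing could change how quickly cargo disperses, but the same construct is present in both groups, so it should affect absolute counts and event shapes much more than the direction of the comparison.

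A second candidate is event scoring. Superfolder GFP brightens when an acidic granule opens to the bath, whereas mCherry changes less and tagged cargo may linger. Requiring both colours to vanish together could miss fusions, while counting every disappearance could include granules retreating from the evanescent field. Scoring an abrupt green flash followed by spreading or decay largely avoids both problems.

The event rate per footprint area should therefore be clearly higher at 20 mM glucose, by roughly two- to fivefold, depending on passage and cell responsiveness. Dishes at 3 mM should show sparse events, while stimulated cells should respond after about one to a few minutes, often with an early burst followed by a lower sustained rate. Fifteen minutes is long enough to capture this. The prediction assumes both groups first settle at 3 mM for about an hour, since MIN6 growth medium usually contains 25 mM glucose.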